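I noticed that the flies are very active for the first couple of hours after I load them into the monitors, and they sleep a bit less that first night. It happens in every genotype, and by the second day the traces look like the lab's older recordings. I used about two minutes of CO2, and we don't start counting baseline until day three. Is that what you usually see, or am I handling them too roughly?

Yes, that's the usual pattern, and nothing you describe suggests rough handling. Flies explore a new tube after they come round, and they often sleep less the first night while adjusting to the confinement, food and isolation. Two minutes of CO2 is an ordinary exposure for loading. Since every genotype does it and the traces match the lab's older recordings by day two, starting baseline on day three leaves you a comfortable margin.

I'd keep your protocol as it is. A few routine habits will help keep the runs comparable:

1. Load at about the same time of day, ideally several hours before lights off, so every batch gets the same settling time.
2. Anesthetize small batches, so the last fly isn't on the pad much longer than the first. Staying under about five minutes is a sensible working limit.
3. Leave the tubes horizontal while the flies wake up, which keeps them from getting stuck in the food.
4. Spread genotypes across monitors and through the loading order, so small differences in handling or position don't line up with one group.
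5. Keep recording during the settling days, even though you exclude them. A glance at day two will catch dead flies, silent channels or a wrong light schedule before baseline begins.

The only time I'd change anything is if a future genotype, or a group of old flies, is still drifting on day three. In that case, give the whole experiment another day to settle. Comparing the first two baseline days is an easy check, as their average profiles should nearly overlap.

If you ever want to study the first few hours themselves, sort the flies under CO2 a day or two ahead and load them awake with an aspirator. You'll still see the burst of exploration, but without anesthesia mixed in. For standard baseline sleep, that extra work isn't needed.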